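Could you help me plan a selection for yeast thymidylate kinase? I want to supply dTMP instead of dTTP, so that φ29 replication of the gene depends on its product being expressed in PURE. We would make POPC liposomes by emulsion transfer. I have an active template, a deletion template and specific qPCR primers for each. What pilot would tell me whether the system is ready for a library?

Most people would dilute the DNA to about one template per liposome and look for enrichment. That reduces co-encapsulation, but enrichment can occur even while producers support their competitors.

Such support occurs with guanylate kinase in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, where separately enclosed kinase-free DNA replicates substantially beside producers. There, the remedy is a freshly prepared membrane with 30 mol% cholesterol, which roughly doubles the producers' advantage at 1:1 without ending the sharing. Neither the extent of sharing nor cholesterol's benefit is established for your nucleotide, lipid and preparation method, so measure it directly.

1. Prepare active and deletion liposomes separately, finishing any freeze-thaw steps before they meet.
2. Incubate the deletion liposomes alone and mixed 1:1 with producers, with DNase outside in both cases.
3. Measure the deletion template by specific qPCR at the start and end, and divide final by initial copies.

Greater fold amplification in the mixture shows cross-feeding, whatever its route. Make this comparison your pilot, and run it before committing the library.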